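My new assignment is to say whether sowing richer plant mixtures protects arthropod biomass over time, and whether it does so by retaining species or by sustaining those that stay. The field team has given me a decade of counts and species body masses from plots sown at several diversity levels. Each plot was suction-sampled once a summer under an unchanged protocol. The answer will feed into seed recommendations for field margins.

Individuals in one catch were all collected together, so two random halves of it differ only by sampling. That gives me a baseline with no decline in it. I need one for every catch, because sparse plots may miss species more readily, which could pass for a seed mixture effect. Pooling summers and reshuffling at fixed totals would absorb the very declines I want to compare.

First I'll draw k from Poisson(N/2), where N is the catch size, trying again if a half would be empty. A gets k individuals chosen without replacement, and B gets what remains.

Next I'll partition the pair in both orders for lag zero. Biomass of species unique to the first counts negatively as loss, biomass unique to the second is gain, and the leftover change goes to persisting species.

Those same halves must supply the temporal comparisons, A versus A and B versus B, or detection won't match my baseline. My units become biomass per half-sample. I'll start from each of the first five summers and retain lags having two or more year pairs.

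Each component gets a regression on lag, sown diversity and their interaction, with zero included and random effects for plot, starting year and comparison year. The interaction addresses the seed question. Heavy-tailed residuals would call for sign(x)√|x|. I'll fit 1,000 random subsets with no plot-year repeated, then quote medians with 2.5th and 97.5th percentiles.

Before recommending anything, I'll shift the starting window, drop the zero-lag points, and exclude species occupying under 10%, then 30%, of plots. I'll also graph the controls and coverage, about 1 − singletons/N, through the decade.

Halving has had little field validation and may understate noise from clumped animals, so I'll check against any true replicates. It won't account for weather altering catchability, and my report will describe lost species as no longer detected.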